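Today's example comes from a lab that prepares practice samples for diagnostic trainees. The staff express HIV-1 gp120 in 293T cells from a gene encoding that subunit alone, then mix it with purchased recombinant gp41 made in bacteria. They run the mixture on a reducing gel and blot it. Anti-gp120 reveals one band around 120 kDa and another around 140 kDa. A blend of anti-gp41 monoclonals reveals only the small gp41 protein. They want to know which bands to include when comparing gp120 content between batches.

They should include both, and I want you to see why that simple answer is safe.

There is a setting in which this picture should stop you. When cells make full-length Env, they first build gp160 and then cut it. Uncut material can run near 140 kDa, and a blend of anti-gp41 antibodies can miss it while staining free gp41 beautifully. We don't know why, or how widely that holds across strains. With such a sample, you would regard the upper band as probable precursor and test it with an antibody to the membrane-proximal external region, using known gp160 as a control. You would seek support from lectin blots and from PNGase F, which leaves gp120 near 60 kDa and precursor near 90 kDa.

Now ask where today's proteins came from. The gp120 was translated from its own gene, and the gp41 came from a different organism. They first met in a tube. No chain ever contained both, so there is no precursor for the antibodies to miss. The ordinary reading holds, and the doublet is gp120, most likely carrying different glycans.

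So we proceed as for any quantitative blot. First, load equal volumes of each batch beside a dilution series of a gp120 standard and a mock preparation. Second, probe with anti-gp120 and confirm that the mock lane is clear. Third, choose an exposure in which nothing is saturated. Fourth, measure both bands, subtract the local background from each, and add them. Finally, read that sum against the standard curve, staying within its linear range, and correct for dilution.

Report the result as total gp120. There is no cleaved fraction to calculate, because these subunits were never joined.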